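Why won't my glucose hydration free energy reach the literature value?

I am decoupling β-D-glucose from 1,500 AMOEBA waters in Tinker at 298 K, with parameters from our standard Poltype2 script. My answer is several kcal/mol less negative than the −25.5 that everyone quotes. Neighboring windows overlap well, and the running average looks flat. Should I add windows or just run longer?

Check your hydroxyl oxygen quadrupoles before doing either. Standard AMOEBA practice cuts them to 60–70% of their gas-phase size, an adjustment borrowed from small alcohols. They help represent lone pairs, so the cut weakens hydrogen bonding at all five hydroxyls and typically leaves glucose 4–6 kcal/mol short. Longer runs will only converge on that shortfall.

1. Generate multipoles for both anomers in Poltype2. The expectations below assume grid-based distributed multipole analysis and need rechecking with other schemes.
2. Keep oxygen quadrupoles at 100%, without adding hydrogen scaling. The ring oxygen hardly matters.
3. Compare the file Tinker actually reads with the unscaled values, since your script may have reduced them automatically. If it used 0.7, divide every component of each affected quadrupole by 0.7, and likewise for 0.6.
4. Calculate ΔG(hyd) = ΔG(elec, vacuum) − ΔG(elec, water) − ΔG(vdW, water), where each term is for turning that interaction off. Use the spread of three replicates, because bootstrapping understates the error.
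5. Expect about −26 kcal/mol for β. Mix 36% α with 64% β before comparing with experiment.
6. Test other properties, since glucose's tiny vapor pressure makes −25.5 uncertain. Look for about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°) and donor lifetimes around 8 ps, which is realistic for β but long for α. Finite-size-corrected diffusion at 0.1 mol/kg should be near 6.6 × 10⁻¹⁰ m²/s. Hydration-shell structure is too insensitive to help.

There is a price. The benefit may not hold above about 0.5 mol/kg, and near 4 mol/kg you should expect diffusion about five times too slow, twice the slowdown with 0.7. Validate α1→4 torsions separately if you move to oligomers. Other sugars are untested, so try both 0.7 and 1.0 against independent data, and keep scaling small alcohols.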